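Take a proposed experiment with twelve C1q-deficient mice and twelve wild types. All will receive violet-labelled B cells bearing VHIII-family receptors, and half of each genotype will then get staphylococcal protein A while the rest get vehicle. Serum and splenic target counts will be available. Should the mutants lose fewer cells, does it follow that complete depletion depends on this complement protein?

Compare serum IgG totals, subclasses and protein A binding first, and if they differ, repeat with identical human polyclonal IgG in both genotypes.

Treated recovery equals vehicle recovery times the surviving fraction, so depletion is 1 − (treated recovery / mean vehicle recovery). That fraction depends on host IgG, which protein A needs. A genotype gap therefore includes any antibody effect. Indeed, human IgG roughly doubles depletion in C1q-deficient mice, reaching wild-type levels.

If your gap vanishes, a hidden contribution remains possible, so conclude that C1q is unnecessary when this IgG is supplied.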